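See a protein in the supernatant of gently opened cells, and you may wrongly call it free in the cytosol. A moderate spin leaves tiny transport vesicles floating, cargo and all. The usual contamination markers look clean because they seldom enter those vesicles. Whatever is collected along with a compartment gets credited to it.

Now take that thought to the kidney.

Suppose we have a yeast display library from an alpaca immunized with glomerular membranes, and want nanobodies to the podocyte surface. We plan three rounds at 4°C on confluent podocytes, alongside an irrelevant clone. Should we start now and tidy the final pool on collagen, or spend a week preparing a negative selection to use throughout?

Again we are naming a whole harvest after one of its sources, so anything adjacent will swell the count. Our supernatant is the scraped well, and our vesicles are yeast holding the extracellular matrix that podocytes deposit. Tissue membranes can carry matrix into the immunization too. With brain microvessels, matrix binders can outnumber cell binders. For kidney that is a suspicion, but if it holds, we would overestimate our surface binders. Both kinds beat the irrelevant clone, and collagen, lacking most matrix antigens, would probably remove few.

So take the week. Grow extra podocytes, remove them briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and confirm that matrix remains. In every round, including the first, rock the yeast on this for two hours, then move the unbound ones to live cells. Count the fraction recovered from each surface. Round one will test our suspicion, and we continue until cell recovery comfortably exceeds both matrix recovery and the control.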